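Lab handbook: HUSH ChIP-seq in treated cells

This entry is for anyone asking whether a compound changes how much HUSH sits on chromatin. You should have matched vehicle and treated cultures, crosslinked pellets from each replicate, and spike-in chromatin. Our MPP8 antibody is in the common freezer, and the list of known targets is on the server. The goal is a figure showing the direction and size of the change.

A quick MPP8-only comparison can score HUSH loss as a gain, because MPP8 also binds independently at TRIM28-occupied LTR elements, including known targets.

1. Profile TASOR alongside MPP8 in vehicle and treated samples. This matters most, because TASOR identifies the complex. Prefer an endogenous tag, as its antibodies perform poorly.
2. Label vehicle peaks as TASOR-plus-MPP8 or MPP8-only. Do not substitute H3K9me3, which misses many targets and includes non-targets.
3. Stratify by TRIM28 occupancy, then H3K9me3 and repeat family, because pooled LINE-1 and LTR changes can cancel.
4. Compute normalized log2(treated/vehicle) per subunit and class. Take TASOR as the answer, since MPP8 can move the opposite way without HUSH.
5. Inspect MPP8-only peaks, because gains there alongside TRIM28 indicate an effect outside HUSH.
6. Run immunoblots and co-immunoprecipitation to distinguish faulty targeting from subunit loss or disassembly. Blot LINE-1 ORF1 to check silencing.

Repeat this for each new line, since the supporting evidence covers one cell type. Without TASOR data, mark HUSH occupancy at TRIM28-bound sites as unresolved.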